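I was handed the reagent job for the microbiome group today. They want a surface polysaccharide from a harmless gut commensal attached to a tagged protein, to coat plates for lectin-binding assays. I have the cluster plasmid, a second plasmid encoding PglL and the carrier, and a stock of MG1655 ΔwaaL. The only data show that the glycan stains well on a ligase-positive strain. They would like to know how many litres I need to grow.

I can't quote a volume yet, because staining only shows synthesis. This K-12 host also keeps most of its own O-antigen genes, which can hold back foreign glycosylation even without WaaL. They might be harmless with this glycan, so I need a measurement.

I'll take an unsaturated anti-tag blot, subtract background, and divide the whole ladder by ladder plus unmodified band. Glycan antiserum and a culture without PglL will tell me whether the ladder is real.

If most carrier is modified, I'll keep the strain. If little is, I'll try removing wbbH through wbbL with lambda Red and excising the marker before I touch induction. I must keep weca-dependent initiation and precursor supply intact. The gain can be around tenfold, but the evidence is narrow, and this cluster might even borrow one of those enzymes.

So I'd compare both strains with the same plasmids and induction, also measuring purified conjugate sugar per litre in case a better fraction just means less carrier. If both are poor, glycan supply and expression balance come next. The final strain's pilot yield will set the volume.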